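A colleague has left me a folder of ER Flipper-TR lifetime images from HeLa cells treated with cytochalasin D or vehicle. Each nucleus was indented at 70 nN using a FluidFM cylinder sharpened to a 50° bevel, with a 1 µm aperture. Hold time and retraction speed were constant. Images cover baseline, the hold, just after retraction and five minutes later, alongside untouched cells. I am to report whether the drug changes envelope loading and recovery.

What lifetime does after deep nuclear indentation depends on the shape of the tip being withdrawn. Pyramids appear to stress the cell again on the way out, raising envelope and ER lifetimes, and they can obscure actin drug effects. These cells were indented with a sharpened cylinder, which loads more locally and leaves lifetime level or slightly lower on exit. I can therefore treat retraction as ordinary unloading.

I'll fit each image by two-exponential reconvolution, fixing the short component within the image and keeping the long one. The envelope gets its own mask, separate from the ER and contact site.

For each cell, loading is the indented value minus baseline. Recovery is the last value in contact minus each later value, so a positive number means lifetime has fallen. I'll compare both between drug and vehicle, using the untouched cells to account for drift. With only two images after retraction, I'll report the amount recovered rather than a time constant. The folder has what I need, so I'll start on the masks.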